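Why should a correctly built molecule turn up in the wrong place? A two-part NADPH sensor with a long linker works in a test tube and is expressed in cells, but fails to accumulate in mitochondria despite its targeting peptide. A shorter linker restores delivery, although nobody knows how.

The RNA-targeting enzyme Cas13 can be exported to the cytoplasm and still achieve little there. Its guides, made from the U6 promoter, stay chiefly in the nucleus. Switching to a cassette that yields exported guides improves matters without changing the sequence they recognise.

These mechanisms need not be related, but each case shows that delivery has requirements beyond production.

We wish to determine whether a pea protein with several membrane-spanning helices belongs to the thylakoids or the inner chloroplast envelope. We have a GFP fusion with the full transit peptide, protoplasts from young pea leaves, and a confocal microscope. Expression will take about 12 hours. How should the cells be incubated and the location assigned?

One possible destination lies beyond a further transport step, and cargo that misses a step looks as if it belongs elsewhere. The fusion corresponds to the sensor or guide, and the stroma to the cytosol or nucleus. A stalled thylakoid protein would overlap poorly with chlorophyll and might be called an envelope protein by elimination.

Those examples cannot tell us which condition matters. That comes from Arabidopsis, where SCY1 stays stromal in darkness and reaches thylakoids in light, probably owing to a stronger proton motive force. In pea, this is a possibility to test.

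Co-transfect an inner envelope marker and divide the cells between growth light and darkness, at 22 °C, during the donors' day. Run a stromal marker under both conditions. The dark plate should distinguish envelope retention from release into the stroma. If the fusion then coincides with chlorophyll in light, while the stromal marker does not, assign it to the thylakoids.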